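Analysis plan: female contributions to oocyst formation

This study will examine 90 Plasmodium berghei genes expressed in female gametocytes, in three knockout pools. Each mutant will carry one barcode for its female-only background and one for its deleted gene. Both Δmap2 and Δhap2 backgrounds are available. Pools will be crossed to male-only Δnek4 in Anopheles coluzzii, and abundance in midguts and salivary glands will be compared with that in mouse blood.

We will use Δhap2, because in this system the Δmap2 barcode falls below its expected 50% and varies widely in mosquitoes while remaining steady in blood. Δhap2 appears to avoid this. Unchanged genes will not be called dispensable, since the male's copy can rescue them.

A replicated pilot will measure oocyst numbers and donor share (donor reads divided by all barcode reads) in day 12 midguts, and share again in day 21 glands. All three pools will proceed once oocysts are plentiful and the share remains near 50%.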